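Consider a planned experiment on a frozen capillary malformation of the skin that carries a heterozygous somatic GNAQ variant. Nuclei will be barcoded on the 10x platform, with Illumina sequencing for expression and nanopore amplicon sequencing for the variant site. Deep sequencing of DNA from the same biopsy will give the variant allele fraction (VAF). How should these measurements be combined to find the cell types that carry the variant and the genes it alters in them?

Call genotypes at two stringencies, and test both against the mutant fraction that bulk DNA predicts. A barcode match and consensus alone can overshoot that prediction severalfold for MTOR in dysplastic cortex. Whether GNAQ in skin does so is an open question that this test addresses.

The prediction follows from how transcripts are sampled.

1. A heterozygous diploid carrier has one mutant copy in two, so carriers make up 2 × VAF of nuclei.
2. If both alleles are equally expressed, each molecule captured from a carrier is reference with probability 0.5.
3. With n UMIs at the site, the chance of seeing at least one mutant molecule is 1 − 0.5^n.
4. Averaging over genotyped nuclei gives an expected mutant fraction of about 2 × VAF × mean(1 − 0.5^n).

Thus a VAF of 0.06 with two UMIs per nucleus predicts 9%. Tissue sampling and uneven capture can move this figure, so the differences to look for are severalfold ones.

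To obtain the calls, amplify barcode, UMI and variant site from unfragmented cDNA, and give the same pool about 50,000 Illumina read pairs per nucleus. Genotype a permissive set of all barcode-matched reads. Separately, genotype a strict set whose UMIs also occur in the Illumina GNAQ data. Filtering changes n, so calculate a prediction for each.

Agreement in both lets the analysis proceed. An excess confined to permissive calls means expression effects need confirming with strict calls. An excess in strict calls means measuring VAF again and running verified variant-free tissue. A shortfall makes reference-only nuclei uncertain. Whenever the excess is large, or verified negative cells are called mutant, raise the read and UMI support thresholds.

Finally, identify carrier types from the strict set, withholding judgement on those with few genotypes, and compare expression using permissive calls within the carrier types alone.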